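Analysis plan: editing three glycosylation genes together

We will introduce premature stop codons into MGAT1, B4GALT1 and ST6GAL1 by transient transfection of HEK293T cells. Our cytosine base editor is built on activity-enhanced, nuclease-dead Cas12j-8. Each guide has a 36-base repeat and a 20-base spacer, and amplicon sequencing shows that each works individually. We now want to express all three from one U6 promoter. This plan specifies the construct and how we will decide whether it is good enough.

The first construct will contain only repeats and spacers. Cas12j needs its RuvC site to process guide arrays in vitro, which makes tRNAs or ribozymes seem essential for a RuvC-dead editor. In HEK293T cells, however, this editor can edit three sites from a plain array about as well as from single guides, and editing persists without a 3′ HDV ribozyme.

1. Retain the activity-enhanced protein, since wild-type Cas12j-8 editors are weak even with one guide.

2. After U6, place repeat, MGAT1 spacer, repeat, B4GALT1 spacer, repeat, ST6GAL1 spacer and terminator, reusing the validated sequences.

3. Calculate the insert as guide number × (repeat length + spacer length), plus about seven bases for initiation and termination. Ours is 3 × (36 + 20) + 7 = 175 bases before cloning ends. Two tRNAs would add about 140.

4. Transfect the array, each guide alone and an equal mixture of the three single-guide plasmids in independent replicates. Hold editor DNA and total guide DNA constant, and include a no-guide control for background.

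5. At each site, divide C-to-T editing with the array by editing at the same base in each guide control. Ratios near one indicate comparable performance.

6. Accept the array if it matches the mixture within replicate variation. If both trail the single guides, investigate guide dose or competition for the editor.

7. If only the array trails, try a different spacer order, a terminal repeat or a 3′ ribozyme, followed by internal processing elements. These remedies are unproven.

Evidence for plain arrays is narrow, so we will repeat the comparison if we add guides or change the cells, protein or delivery. We will not interpret editing as proof that the dead protein processes RNA, because how the guides become functional is unknown.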